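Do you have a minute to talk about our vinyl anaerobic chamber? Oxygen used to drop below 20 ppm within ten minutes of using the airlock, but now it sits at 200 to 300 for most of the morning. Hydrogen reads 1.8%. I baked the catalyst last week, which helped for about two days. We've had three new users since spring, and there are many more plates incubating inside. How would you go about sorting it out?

My best bet is damp catalyst, made worse by marginal hydrogen. The extra plates release water, wet pellets work poorly, and two good days after baking fits with them getting wet again. More airlock traffic also uses up hydrogen, and 1.8% leaves little reserve.

I'd fix both today. Exchange some of the atmosphere with your 5% hydrogen mix until it reads 2.5 to 3%, staying below 4%. Bake the catalyst at the manufacturer's setting, typically 125 to 200 °C for two hours, and check that the fans run. Add trays of regenerated desiccant, clear out old plates and box the rest, aiming for about 50% humidity. A spare catalyst lets you swap weekly without downtime.

Then cycle the empty airlock yourself and time the recovery. If it's back to ten minutes but slips when others use it, watch a transfer with each new user. Check that the program still has two nitrogen purges and a final fill with mix, and that nobody brings in sealed bags or bottles full of air. Plastics and agar also release oxygen for hours, so bring big loads in the evening before.

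If even an empty cycle recovers slowly, leave the chamber inflated and unused overnight. A sagging bag or rising oxygen suggests a leak. Go over the gloves, cuffs, door gaskets and ports with a hydrogen sniffer or soapy water, starting at the fingertips, and patch or replace what you find.

If it's tight and dry, and baking helps less each time, suspect sulfide poisoning, especially if anyone grows gut organisms or sulfate reducers. Baking won't reliably reverse that, so replace the catalyst and add an activated carbon scrubber. Should new catalyst make no difference, have the monitor calibrated, and keep sensitive cultures in jars with sachets meanwhile.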